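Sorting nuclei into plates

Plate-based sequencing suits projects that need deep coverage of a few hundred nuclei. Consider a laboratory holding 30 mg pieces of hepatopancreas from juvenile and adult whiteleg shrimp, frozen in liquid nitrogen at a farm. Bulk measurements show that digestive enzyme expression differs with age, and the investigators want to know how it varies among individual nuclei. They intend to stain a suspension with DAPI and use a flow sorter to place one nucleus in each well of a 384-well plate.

A sorter needs intact nuclei just as a droplet instrument does, and their survival depends chiefly on leaving detergent out. Conventional preparations mince tissue for five to ten minutes in about 0.03% Tween-20. Frozen hepatopancreas, however, gives up its nuclei on thawing in buffer. Tween therefore meets bare nuclei and can damage them beyond use. Neither RNase nor protease inhibitors should be relied on to stop this, and sorting cannot repair it.

1. Make a stock containing 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂.
2. Prepare mincing buffer from 2 mL stock, 1.86 mL nuclease-free water and 20 µL of 2% BSA. Prepare wash buffer from equal volumes of stock and water, with RNase inhibitor at 40 U/mL.
3. Transfer the tissue directly from dry ice to 1 mL of mincing buffer on ice.
4. Cut it finely with spring scissors for one minute. Pipette for 30 seconds with a P1000 and another 30 with a P200. Allow no lysis incubation.
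5. Pass it through 40 µm and then 20 µm mesh to remove fragments that could clog the nozzle.
6. Rinse the vessel and both strainers with 1 mL of mincing buffer, and add 3 mL of wash buffer.
7. Spin at 500 g for five minutes at 4°C. Resuspend in wash buffer at 20 µL per milligram of tissue, here 600 µL.
8. Stain with DAPI and sort single nuclei.

Support for this approach is qualitative and comes from droplet work, and the times and salts have not been optimised. Inspect a spare preparation before and after sorting for smooth nuclei with little debris. Blebbing calls for gentler handling, while swelling warrants comparing half-strength and full-strength salts. A poor yield may mean that nuclei were destroyed, so disrupt further only when they remain visibly trapped.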